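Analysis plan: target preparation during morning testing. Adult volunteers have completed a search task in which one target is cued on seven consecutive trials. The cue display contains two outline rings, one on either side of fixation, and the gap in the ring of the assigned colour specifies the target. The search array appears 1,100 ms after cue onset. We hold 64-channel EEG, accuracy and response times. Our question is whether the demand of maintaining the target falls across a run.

A hasty report can get the direction of effort backwards by naming a late wave from its timing alone. That risk arises with object photographs, which can evoke a frontocentral negative slow wave whose shrinkage looks like a growing positivity. Our cues are gapped rings. Conventional scoring of the late positive component (LPC) is appropriate for such simple shapes, and we will use it.

1. We will reference to averaged mastoids, subtract a 200 ms pre-cue baseline, and reject epochs containing blinks or eye movements. Left and right targets will be pooled for midline measures.

2. As routine quality control, we will view Fz, Cz, Pz and the 475–700 ms map with repetitions collapsed. We expect a centroparietal positivity.

3. We will score the LPC as each volunteer's mean voltage over 475–700 ms at Pz and neighbouring centroparietal sites, for every position in the run. This window excludes earlier cue responses.

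4. We will test position using a repeated-measures ANOVA with Greenhouse–Geisser correction. Positions one and two will remain separate, and later positions will be pooled if clean trials are scarce.

5. We will subtract the first position from the mean of the remainder. A negative value will indicate a smaller LPC, which we will read in the usual way as declining memory load or anticipated effort.

6. We will compare this with accuracy, response times and contralateral delay activity. The last will be calculated as contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms, after the N2pc window and before the array appears.

A declining LPC together with shrinking delay activity and stable or improving performance will support the conclusion that maintaining the target becomes less demanding.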